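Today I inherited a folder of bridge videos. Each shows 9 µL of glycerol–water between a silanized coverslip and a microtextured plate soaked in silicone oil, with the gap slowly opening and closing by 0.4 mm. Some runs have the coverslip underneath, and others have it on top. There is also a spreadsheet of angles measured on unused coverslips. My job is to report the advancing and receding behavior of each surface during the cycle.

Before searching for plateaus, I should ask whether the coverslip has any. Oil can travel along the bridge and wet the glass only partly, leaving a ridge that grips the edge. The spreadsheet would then describe a surface I no longer have, and calling the glass slippery would be wrong too.

I need four curves against gap, namely angle and radius at each end. The infused end should slide at an almost constant angle. If the glass is pinned, its radius will barely move, while its angle falls on stretching and recovers on compression, covering perhaps double the dry range. I will report that sloping loop without labelling its extremes as advancing and receding angles.

I will keep the orientations separate, since oil probably transfers more readily from above. The videos may not resolve a ridge, so I need a run with dyed oil. I will also inflate and deflate a sessile drop on the glass before and after oil arrives. A widened range would support pinning, although only indirectly.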